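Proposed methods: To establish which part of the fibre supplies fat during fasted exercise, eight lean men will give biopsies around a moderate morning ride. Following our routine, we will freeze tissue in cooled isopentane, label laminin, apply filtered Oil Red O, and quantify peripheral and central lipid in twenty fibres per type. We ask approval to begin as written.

Internal review: One amendment is needed. A contest between two locations assumes that the instrument judges both fairly. If it doesn't, the favoured location can win every time, and more sampling merely makes the wrong answer more precise. Your stain leans towards the periphery, perhaps through membrane staining and droplets masked by background. You risk naming the edge as the sole fuel source while overlooking the interior's contribution.

Oil Red O can make fibre-wide depletion look peripheral, whereas BODIPY 493/503 can show comparable losses in both regions. Substitute BODIPY, applied to fixed sections for 20 minutes in darkness after antibody labelling. Excite at 488 nm, report the emission window, and image within about a day. BODIPY isn't proven free of bias either, so reserve some fresh tissue for electron microscopy if a strong regional claim is intended.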